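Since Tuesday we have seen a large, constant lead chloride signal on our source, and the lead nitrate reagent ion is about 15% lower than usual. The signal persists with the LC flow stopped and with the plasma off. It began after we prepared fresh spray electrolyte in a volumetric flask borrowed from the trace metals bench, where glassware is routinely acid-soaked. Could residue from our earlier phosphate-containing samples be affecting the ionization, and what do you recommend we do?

Phosphate is unlikely. The best explanation is chloride in the new electrolyte, probably hydrochloric acid left in the borrowed flask. A signal that persists without LC flow or plasma points to the spray itself, and chloride there would convert some lead nitrate ion to lead chloride, explaining both changes.

1. Ask the trace metals bench whether their bath contains hydrochloric acid or aqua regia.
2. Make fresh electrolyte in a new polypropylene tube rinsed with ultrapure water, using the same reagents so that only the container changes. Save a little of the suspect batch for comparison.
3. Replace the emitter, and flush or replace the reservoir and any tubing, since these will carry chloride over.
4. Spray with the plasma off. If lead chloride returns to its old baseline and the reagent ion recovers, you have your answer.
5. If it stays high, swap the water, solvent and lead salt one at a time, starting with anything newly opened and including a fresh stock solution. Clean the inlet only if none of those helps.

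Once the background is down, recalibrate and rerun low-level samples measured since Tuesday, because the extra background raises your detection limit. Higher results may stand if their QCs passed. Keep dedicated plasticware for the electrolyte, and give each new batch a quick plasma-off check before use.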